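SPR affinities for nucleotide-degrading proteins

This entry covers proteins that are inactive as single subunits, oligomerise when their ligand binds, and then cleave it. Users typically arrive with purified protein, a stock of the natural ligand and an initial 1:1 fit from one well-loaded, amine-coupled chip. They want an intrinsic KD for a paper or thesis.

1. Prepare about six surfaces by twofold protein dilution. Crowding permits assembly and cleavage, and product loss mimics dissociation, sometimes weakening apparent binding by well over tenfold.
2. Verify a non-cleavable analogue by HPLC, because the control must report binding alone.
3. Fit both ligands at every density. A KD that drops with dilution only for the natural ligand points to turnover.
4. Quote the natural ligand's low-density plateau, where turnover contributes least, and confirm that the analogue agrees.
5. If signal fails first, quote an upper bound, since KD may still be falling.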